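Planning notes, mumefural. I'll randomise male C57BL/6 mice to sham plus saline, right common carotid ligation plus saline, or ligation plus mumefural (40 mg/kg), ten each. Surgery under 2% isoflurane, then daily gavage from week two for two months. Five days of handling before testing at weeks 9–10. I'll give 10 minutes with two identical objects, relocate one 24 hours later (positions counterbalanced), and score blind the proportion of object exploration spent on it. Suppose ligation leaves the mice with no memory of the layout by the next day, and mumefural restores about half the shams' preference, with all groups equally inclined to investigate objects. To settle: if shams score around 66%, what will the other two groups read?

Your score is time at the relocated object divided by time at both objects, so its floor for memory loss is set by chance. A mouse that remembers nothing of the layout has no reason to favour either of two identical objects and should average 50%. Shams at 66% therefore have a 16-point preference, and that is the quantity mumefural would half restore.

I did consider whether surgery or the drug could shift the score through movement, anxiety or willingness to explore. You have stipulated equal interest in objects, and using a proportion cancels general differences in activity. Anxiety could still favour a sheltered position, but to mimic an eight-point rescue it would have to draw treated mice consistently towards whichever object was moved. Counterbalancing positions works against that. Testing about two months after surgery, with handling and matched gavage, also makes lingering anaesthetic or procedural effects an unlikely explanation.

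One-sided carotid ligation could also affect the eye on that side or produce a turning bias. Here too, a side preference would add scatter across counterbalanced positions without moving the group mean appreciably. Poor vision could contribute to a failure to learn the layout, but under your assumption of no memory it would not change the predicted score.

You should expect about 50% for ligation plus saline and about 58% for ligation plus mumefural, against 66% for shams. On a discrimination index running from minus one to one, those are about 0, 0.16 and 0.32. Individual ligated mice will fall on both sides of 50%, and the drug effect you are looking for is a difference of about eight percentage points between group means.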